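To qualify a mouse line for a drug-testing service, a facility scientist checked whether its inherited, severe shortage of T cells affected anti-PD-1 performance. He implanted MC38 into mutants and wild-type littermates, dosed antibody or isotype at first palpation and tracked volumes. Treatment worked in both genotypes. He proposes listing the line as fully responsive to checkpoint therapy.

Most people would start with this same early-treatment assay because it responds so reliably. That also makes it a weak qualification test, since a tiny MC38 tumor can be controlled with a fraction of the usual T cells.

Before listing the line, compare drug and isotype in both genotypes at increasing tumor burdens, including 100–200 mm³. Some facilities see wild-type responses in that range and others do not, so check locally before adding treatments.

Should advanced tumors resist in wild types too, pilot chemoradiotherapy. Treat all mice bearing 100–150 mm³ thigh tumors with local 12 Gy and intraperitoneal cisplatin at 4 mg/kg on day 0. Follow with 10 mg/kg intraperitoneal antibody or isotype on days 2, 5 and 8. Controls may now benefit while T-cell-poor hosts do not. Confirm the wild-type benefit, then test genotype × treatment × time on log volume using a mixed model.

The limited evidence comes from acquired depletion, so check that the mutants tolerate this regimen. The listing should specify each condition tested.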